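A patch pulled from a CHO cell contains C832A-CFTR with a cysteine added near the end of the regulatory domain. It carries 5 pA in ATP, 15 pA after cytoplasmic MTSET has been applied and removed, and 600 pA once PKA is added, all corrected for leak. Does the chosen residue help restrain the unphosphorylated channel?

These currents arise from reagent reaching native thiols as well as the added one. If their effects multiply, F(mutant) = F(parent) × S, where F is current after MTSET divided by current before, and S is the site's contribution.

C832A alone gains nearly threefold, and only slightly less after PKA. Thus S ≈ (15/5)/3 = 1, which implicates nothing. Responsive sites reach an F of roughly 10–20.

Labs report differing backgrounds, so measure F(parent) yourself and require a significant excess across patches. Avoid MTSES, since 50 µM irreversibly collapses that denominator.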